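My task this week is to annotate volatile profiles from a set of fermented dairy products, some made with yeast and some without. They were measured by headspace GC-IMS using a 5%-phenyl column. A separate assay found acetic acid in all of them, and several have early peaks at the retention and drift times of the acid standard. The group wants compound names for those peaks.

I can't assume that acid in the product means acid on the plot, since even 700 mg/L may not register. Ethyl acetate with diacetyl can pass for three of its peaks. Reports of this conflict, so I'll measure all three standards here. Then I'll inspect similar low-yeast products holding as much acetic acid or more. If they lack the peaks, the acid is an unlikely source. I'll then report it by assay and tentatively name whatever matches the other standards. Any diacetyl overlap calls for trying a polar column or roughly 120 °C in the drift tube.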